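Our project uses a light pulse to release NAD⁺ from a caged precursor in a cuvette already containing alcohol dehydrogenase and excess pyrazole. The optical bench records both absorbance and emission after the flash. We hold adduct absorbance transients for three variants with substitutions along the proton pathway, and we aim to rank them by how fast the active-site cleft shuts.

Each transient arises from cofactor binding, cleft closure, pyrazole binding, and finally deprotonation with adduct formation. Excess pyrazole speeds only its own binding, so the ranking could merely reflect impaired proton transfer.

Every variant will instead be flashed with pyrazole, caprate or trifluoroethanol at several concentrations while we monitor tryptophan emission. A cleft that shuts before these traps bind must do so with the same constants for all three. Where saturated rates diverge, we will attribute the slower ones to trapping chemistry. Rankings will rest on global mechanistic fits for the fastest trap and be presented as model-dependent.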